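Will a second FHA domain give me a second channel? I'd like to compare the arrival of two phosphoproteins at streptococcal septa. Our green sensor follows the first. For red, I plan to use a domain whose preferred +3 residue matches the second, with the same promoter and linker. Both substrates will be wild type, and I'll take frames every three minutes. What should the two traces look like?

They may look very alike, and the reason lies in choosing a probe for an intact protein by its taste in peptides. Inside a cell, a modest sequence preference can lose to a partner that presents far more accessible sites or an extra binding surface. These are probable explanations, though neither is firmly established.

In streptococci, FHA domains with different preferences can all follow a single septal substrate. Your red domain may well join the green one on the first protein, and you would report that two proteins arrive together after watching one of them twice.

A +3 match doesn't establish an FHA sensor's target in cells, and editing the motifs may not separate your channels either. Make a threonine-to-alanine mutant of each substrate and image both colours. If both vanish with the first protein's site, suspect that it dominates the phosphothreonine supply. Look for additional contacts too, by modelling each domain against both full-length substrates. Mutate any distinctive contact from the substrate side, the sensor side and both, making sure that phosphorylation and sensor levels are unchanged and that aggregates haven't formed. You can screen further domains, with no guarantee of success, but accept a red reporter only if its signal requires the kinase and the second protein's threonine with the first site present.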